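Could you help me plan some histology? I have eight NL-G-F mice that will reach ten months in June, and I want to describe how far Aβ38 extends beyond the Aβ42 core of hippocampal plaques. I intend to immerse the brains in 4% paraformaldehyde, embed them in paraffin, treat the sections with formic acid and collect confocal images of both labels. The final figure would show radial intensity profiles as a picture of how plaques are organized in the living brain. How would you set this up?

Most people would fix every brain in paraformaldehyde (PFA) and start drawing profiles. You would see a diffuse Aβ38 halo around the cores, but the same line gives compact plaques after Bouin's or Davidson's fluid. Adding more PFA brains would never reveal that dependence, so build a second fixative into the collection.

1. Perfuse each mouse with saline or PBS and divide the brain at the midline. Immerse one half in 4% PFA and the other in Bouin's. A day of fixation works. Do not let Bouin's dry out, because its picric acid is explosive when dry.
2. Dehydrate and embed the halves identically, and cut 6 µm sections.
3. Dewax and retrieve with 98% formic acid for four minutes. Citrate autoclaving is no substitute. It does not remove the halo, and in this line it leaves Aβ42 faint after PFA and undetectable after Bouin's.
4. Double-label Aβ38 and Aβ42, and also stain for N-terminal Aβ, which shows the halo too. Aβ42 marks plaques in either fixative, so by itself it would hide the difference.
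5. Image matching hippocampal areas with identical settings. Compare plaque edges and Aβ38 profiles between the halves of each mouse.

Resist treating the sharper image as the correct one. PFA might hold Aβ so weakly that it spreads during processing. It is also possible that the halo is real, loosely aggregated Aβ that acidic fixatives extract, compact or mask. The cause is unknown.

If the halves agree across your mice, keep your original protocol. If they differ, as you should expect here, show both sets of profiles and call the halo fixative-dependent. Make any group comparisons within one fixative, and leave the claim about living brain out of the paper until you have independent evidence for it.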